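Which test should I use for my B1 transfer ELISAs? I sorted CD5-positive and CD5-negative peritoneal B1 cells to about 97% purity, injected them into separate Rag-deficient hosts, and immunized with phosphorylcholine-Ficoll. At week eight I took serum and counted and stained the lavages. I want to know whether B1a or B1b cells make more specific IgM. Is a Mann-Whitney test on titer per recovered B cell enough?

That depends on what is living in those hosts now. Even after a good sort, B1a recipients can end up with both subsets, either because cells lose CD5 or because a few contaminants expand. B1b recipients tend to remain mostly B1b. Your ratio lumps the subsets together, so any test on it could miss a real difference.

Get separate counts for every host. Gate CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative cells, then apply a CD5 threshold based on a staining control and wild-type cells. Use subset number = live lavage cells × subset fraction of live cells.

Look at those counts by group first. The evidence here is modest and results differ across labs, so you need to check your own animals. If the phenotypes held, go ahead with Mann-Whitney.

Then plot specific IgM against each count, with Spearman correlations and attention to trends inside each group. A relationship with B1b number in both groups suggests that CD5-negative cells are responsible, unless total B1 number predicts just as well. It will not tell you which cells they descended from.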